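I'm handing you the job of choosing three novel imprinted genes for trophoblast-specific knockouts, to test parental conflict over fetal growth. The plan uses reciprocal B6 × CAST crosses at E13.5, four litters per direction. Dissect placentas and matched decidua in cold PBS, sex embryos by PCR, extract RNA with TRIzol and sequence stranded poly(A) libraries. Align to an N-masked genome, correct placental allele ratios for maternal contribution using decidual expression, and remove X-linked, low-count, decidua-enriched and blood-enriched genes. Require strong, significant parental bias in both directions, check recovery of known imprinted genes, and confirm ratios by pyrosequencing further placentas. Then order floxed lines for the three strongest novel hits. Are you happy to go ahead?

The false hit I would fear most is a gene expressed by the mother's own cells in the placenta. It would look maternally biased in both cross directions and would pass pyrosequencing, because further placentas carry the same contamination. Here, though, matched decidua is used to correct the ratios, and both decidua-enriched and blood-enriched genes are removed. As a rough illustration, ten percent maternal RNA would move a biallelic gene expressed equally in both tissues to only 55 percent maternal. A strong false bias therefore needs much higher expression in the contaminating cells. But does bulk decidua represent those cells? The ones carried along with the placenta are those touching invasive trophoblast, and they may express specialized genes. Diluted in whole decidua and scarce in blood, such transcripts could escape both filters and be undercorrected. Since many strongly imprinted genes are already known, choosing the strongest novel hits risks selecting exactly these artefacts.

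I would run the screen, but before ordering a line for any maternally biased hit, I would require the bias to persist in cultured trophoblast from both cross directions, genotyped to exclude maternal cells. Trophoblast expression alone would not suffice, since both tissues could express the gene. Paternally biased hits can advance, because maternal cells cannot create that bias.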